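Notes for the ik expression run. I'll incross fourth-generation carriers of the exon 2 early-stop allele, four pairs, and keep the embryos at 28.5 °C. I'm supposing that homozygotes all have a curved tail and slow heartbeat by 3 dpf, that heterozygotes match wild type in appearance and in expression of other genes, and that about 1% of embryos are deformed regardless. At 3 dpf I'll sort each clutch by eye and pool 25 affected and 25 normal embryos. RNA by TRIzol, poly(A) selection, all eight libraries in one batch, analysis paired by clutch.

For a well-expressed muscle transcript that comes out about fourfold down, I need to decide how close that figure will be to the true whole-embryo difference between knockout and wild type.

I'll start with which embryos reach each tube. Of every 400, about 100 are homozygotes, all visibly affected, and about three of the other 300 are deformed anyway. Even if I mistake all three for mutants, they make up only 3% of the affected pool, or less than one embryo in 25 on average. If they express the transcript normally, a true level of 0.25 becomes about 0.27, so fourfold reads as roughly 3.7-fold. Pulling it down to twofold would take a pool that was one third siblings. Smaller mutants yielding less RNA would give the intruders somewhat more weight, but nothing approaching that.

The normal pool should contain no homozygotes, given full penetrance by 3 dpf. About two thirds of it will be heterozygous, but on my assumptions those embryos express a muscle gene just as wild types do. They could matter for ik itself, through decay of the early-stop transcript, but not for this comparison.

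Then I follow the RNA. TRIzol samples the whole embryo, and poly(A) selection leaves behind degraded and tailless molecules, so I end up counting polyadenylated message relative to the rest of the library. Could normalisation shift the figure? It would take a broad change in most transcripts in the same direction to move it much. Ik is involved in splicing, so I'd glance at intron coverage for this gene, but I have no specific reason to expect a distortion approaching fourfold. A well-expressed transcript has little counting noise, and pairing within one batch handles clutch and preparation effects.

I'd therefore take the figure as close to the true whole-embryo difference in relative abundance. Mis-sorting should shrink it by roughly 10%, so a measured fourfold suggests about 4.4-fold, a correction probably within the variation between clutches. I can report it as about fourfold down and keep the sorting plan.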